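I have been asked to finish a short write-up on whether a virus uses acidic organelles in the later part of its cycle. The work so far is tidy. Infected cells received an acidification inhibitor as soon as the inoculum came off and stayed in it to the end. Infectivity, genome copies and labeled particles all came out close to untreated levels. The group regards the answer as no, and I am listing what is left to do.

Three matching readouts feel persuasive, but they all describe cells with the same drug history. More replicates would too. What I lack is a culture that first meets the inhibitor while the virus is multiplying fastest. That can suppress all three readouts even when exposure from the beginning does not. Perhaps cells adjust over time, or perhaps the sudden change is harmful. The cause is unproven and the precedent is slim, so I need to check our own system.

I will begin with a synchronized growth curve covering one cycle. From it I will pick five starting points: the end of adsorption, before the exponential rise, mid-rise, the end of the rise and the plateau. Most of my effort belongs here. Sensitivity can be gone a sixth of a cycle later, so I will fill any wide gaps. The dose stays constant, controls get identical medium changes, and everything is harvested at once.

For each start I will work out log10(treated/control) for infectivity and genomes. A companion sample taken at dosing will show whether material stopped accumulating or disappeared. Entry gets its own test, with virus bound in the cold, a short warm period in drug and then a wash.

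If one start time stands out, I will look there at empty and full capsids on gradients, maturation cleavage on gels and double-stranded RNA foci. Missing capsids would not prove an assembly defect, so I also need to measure viral translation and run a replication inhibitor alongside.

Either way, I will measure vesicle pH after long and short exposure and repeat the series with an inhibitor that works differently. Acidity returning only after long exposure would favor compensation.

I will agree with the group if every addition is harmless and neutralization is verified. Until then, I can write only that continuous treatment left final yield unchanged.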